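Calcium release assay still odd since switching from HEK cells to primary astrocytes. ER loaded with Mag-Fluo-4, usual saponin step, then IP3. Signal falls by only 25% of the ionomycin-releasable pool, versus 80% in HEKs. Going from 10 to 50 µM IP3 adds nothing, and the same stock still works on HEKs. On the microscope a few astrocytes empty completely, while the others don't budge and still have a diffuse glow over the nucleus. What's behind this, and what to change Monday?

Most of your astrocytes probably aren't permeabilized. The nuclear glow is trapped cytosolic dye, and IP3 can't enter those cells, whereas ionomycin reaches them all. The few that open empty fully, so their receptors are fine.

On Monday, titrate saponin at one, two and four times your HEK concentration while watching on the microscope. Wash it out once about 95% of cells lose the nuclear glow but retain ER fluorescence, and confirm on a spare well with trypan blue. Keep cell density constant, and avoid overtreating, which makes the ER leak. Then load the stores with MgATP as usual and add 10 µM IP3.

If saponin stays patchy, try digitonin at 10 to 50 µg/mL or beta-escin. Meanwhile, you can analyze just the cells that lost their nuclear signal.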